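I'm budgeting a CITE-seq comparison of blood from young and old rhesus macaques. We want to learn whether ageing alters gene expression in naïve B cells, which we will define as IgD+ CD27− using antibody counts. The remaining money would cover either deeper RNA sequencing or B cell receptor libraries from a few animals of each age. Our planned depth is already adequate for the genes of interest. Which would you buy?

Most people would trust the gate and buy depth, but deeper averages still confuse altered cells with an altered mixture. In human blood CITE-seq, this gate can include many memory cells, in proportions that can vary with disease. Findings vary among labs, and fluorescence sorts look much cleaner. In ageing macaques, treat it as a risk to test.

Use macaque-compatible primers and germline references, since unlisted alleles can look like mutations. For each gated cell, score heavy-chain isotype and mutation count against memory cells from the same animal. You need both, because memory can be unswitched and slight mutation alone is inconclusive. Another look at IgD and CD27 cannot settle identity.

Keep the gate if both ages are unswitched and close to germline. If memory-like receptors are frequent, review staining before trying additional CD20, CD21 and CD24 boundaries. Their support comes from computational gating of human cells, they cost yield, and group bias can remain. If the ages differ in contamination, confirm expression findings in individually classified cells.

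Spend the money on the receptor libraries.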